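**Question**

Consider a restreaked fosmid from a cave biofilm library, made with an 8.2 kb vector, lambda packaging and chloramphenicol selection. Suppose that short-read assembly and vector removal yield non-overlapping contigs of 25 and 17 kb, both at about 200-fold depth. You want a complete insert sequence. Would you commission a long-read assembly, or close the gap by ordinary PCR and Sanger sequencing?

**Model answer**

Gap closure presumes one insert, and joined units can masquerade as one. Clumped gene delivery particles do so when light scattering sizes them as a single large particle. A fosmid can do so by carrying two inserts and two backbones, concealed by assembly and trimming, so that unrelated genes seem linked.

That construct needs room in the phage head, which takes at most about 52 kb. A typical 33 kb of insert leaves enough. Here, however, 42 kb plus two backbones makes 58.4 kb, which cannot be packaged, whereas one backbone gives 50.2 kb.

I would therefore choose ordinary gap closure. I would design outward-facing primers at the two ends not adjoining vector, amplify across the gap, sequence the product and merge the contigs into one insert.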